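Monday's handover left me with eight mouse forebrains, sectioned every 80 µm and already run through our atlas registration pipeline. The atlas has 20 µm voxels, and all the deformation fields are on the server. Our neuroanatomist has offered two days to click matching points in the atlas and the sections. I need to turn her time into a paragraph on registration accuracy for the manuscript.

I should spend part of her two days on a synthetic stack cut from the atlas, with transforms I know, and run the pipeline on it too. On real brains I only get target registration error (TRE), which mixes her mistakes with the pipeline's, and hers could be several times bigger. A second round of clicking would miss any habit of picking the same wrong section.

First I need about 20 widely scattered 3D atlas landmarks from her. I'll cut the atlas at our usual tilt, 80 µm apart, and throw out incomplete end slices. Each slice gets a random rotation and shift, initially up to 2.5° and 10 pixels, tuned to resemble our slides. Then I'll apply warps from the server and alter the contrast, keeping every transform.

That gives me the true mapping G. Each landmark a has a true location s on its nearest slice, and G(s) must fall within 40 µm of a, or I have a bug.

The pipeline then estimates T with nothing retuned, finding the cutting angle and planes itself. She places her marks h on the unregistered synthetic stack and several real brains. She must choose the sections and see neither transforms nor results.

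I'll compute three 3D distances, each multiplied by 20 µm per voxel:

- Her error is |G(h) − a|.
- The pipeline's error is |T(s) − G(s)|.
- Their combined error is |T(h) − a|.

The manuscript gets all three distributions next to each marked brain's TRE, explicitly called combined error. If real TRE resembles her error, we probably cannot resolve anything finer. If it is far higher, I'll search the overlays for bad fits or unclear anatomy. I won't subtract, as that gives a noisy difference between unlike conditions. I'll also describe the pipeline's figure as optimistic, because these slices are untorn, match the atlas and carry warps it can reproduce.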